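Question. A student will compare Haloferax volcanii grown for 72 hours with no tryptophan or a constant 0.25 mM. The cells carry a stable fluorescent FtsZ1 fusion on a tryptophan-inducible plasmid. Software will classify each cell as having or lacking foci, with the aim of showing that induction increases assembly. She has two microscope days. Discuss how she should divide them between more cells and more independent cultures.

Model answer. Any replication plan assumes a difference to detect, and this one depends on an unmeasured control being nearly inactive. Processes described as blocked often continue weakly, and time or sensitive detection can make the residue conspicuous. For example, DNA methylated on one strand is often assumed safe from the enzyme Eco72I, yet is partly cut overnight. The reason is unknown, but the mistake of equating reduced with absent carries over.

Here the promoter leaks once growth stops, and a small amount of self-assembling fusion is probably enough to trigger the classifier. Something like three quarters of cells may score positive in either culture. Extra replicates would only lend confidence to the false conclusion that induction changes nothing.

She should first change the measurement. Uninduced cells carry several small spots, whereas induced cells typically carry one that is an order of magnitude brighter. She therefore needs spot count, size and intensity, acquired at identical settings without saturation. The two days are best spent following independent cultures at 0, 6, 12 and 18 hours after dilution, with rings scored separately. Uninduced spots should vanish by 12 hours, providing her low baseline. Bright foci still present at 18 hours probably represent aggregation, and call for weaker or briefer induction.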